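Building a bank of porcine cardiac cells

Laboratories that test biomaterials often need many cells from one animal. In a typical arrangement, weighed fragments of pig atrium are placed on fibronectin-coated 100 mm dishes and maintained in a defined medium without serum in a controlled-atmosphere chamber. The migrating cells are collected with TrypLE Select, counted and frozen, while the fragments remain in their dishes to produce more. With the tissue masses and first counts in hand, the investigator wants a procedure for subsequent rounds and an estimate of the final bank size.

Multiplying the first count by the number of rounds assumes that the dish is unchanged by harvesting. However, even a short enzyme treatment can leave it poorly adhesive, probably because fibronectin is removed. Serum would replenish attachment proteins, but defined medium may not, and matrix deposited by the cells cannot be relied upon. Later crops may therefore be very small although cells continue to leave the tissue. Renew the fibronectin whenever explants are kept for another round.

1. Withdraw the medium and wash with saline containing neither calcium nor magnesium.
2. Treat with 1× TrypLE Select at 37°C until the outgrowth detaches, for up to about seven or eight minutes.
3. Dilute and recover the cells. Wash away residual enzyme without disturbing the fragments. This wash does not restore adhesion.
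4. Recoat the plastic, with the tissue in place, using 10 µg/mL fibronectin in saline for 30 minutes. Start with about 5 mL per dish at 37°C. Alternatively, include 10 µg/mL fibronectin in the next medium.
5. Remove any coating solution, add complete serum-free medium and incubate.
6. Repeat near confluence. Allow about a week, but inspect early, since uninterrupted 5% oxygen and 37°C may shorten the interval to between two and five days.

Successful regrowth appears as an expanding margin of flattened cells. Where clumps sit beside the fragments on otherwise empty plastic, investigate attachment before discarding the tissue.

Support for this practice is slight and comes from human atrial culture, where the failure does not appear in every setup. Pig tissue needs its own test. Allocate equal masses from each of several animals to refeeding alone, recoating and fibronectin-supplemented medium. Calculate viable cells per milligram and the second harvest as a fraction of the first, then size the bank from those values. For dishes that receive no new fibronectin, include only the first harvest in the forecast.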